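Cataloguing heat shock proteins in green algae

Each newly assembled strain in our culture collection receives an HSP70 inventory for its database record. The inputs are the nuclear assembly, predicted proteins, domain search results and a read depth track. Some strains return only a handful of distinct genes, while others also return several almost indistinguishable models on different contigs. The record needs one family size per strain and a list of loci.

1. Compare the surroundings of near-identical models before totaling hits. Large integrated DNA viruses can carry heat shock genes, adding one per insertion, even with introns, intact motifs and normal depth.
2. Check the loci against virus and repeat libraries. Copies in ordinary host sequence with no link to such an element can proceed to step 7.
3. If shared sequence crosses neighboring genes, build a BLASTN-based consensus and lengthen it until both termini appear. Seek three supporting loci throughout so that one rearranged copy cannot mislead you.
4. Annotate it with protein and profile searches. Viral polymerase, capsid and envelope genes help distinguish a virus from a duplicated host segment.
5. Map it to the assembly and divide nonoverlapping matched length by consensus length. This estimates copy number despite fragmentation. Check it against half the element-host junctions.
6. Compare element and gene numbers, and verify each overlap, because agreement alone is only suggestive. Record virus-borne genes separately. Mark doubtful fragments unresolved, since decayed insertions may resist reconstruction.
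7. Remove allelic duplicates from the remaining loci to obtain the host family size.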